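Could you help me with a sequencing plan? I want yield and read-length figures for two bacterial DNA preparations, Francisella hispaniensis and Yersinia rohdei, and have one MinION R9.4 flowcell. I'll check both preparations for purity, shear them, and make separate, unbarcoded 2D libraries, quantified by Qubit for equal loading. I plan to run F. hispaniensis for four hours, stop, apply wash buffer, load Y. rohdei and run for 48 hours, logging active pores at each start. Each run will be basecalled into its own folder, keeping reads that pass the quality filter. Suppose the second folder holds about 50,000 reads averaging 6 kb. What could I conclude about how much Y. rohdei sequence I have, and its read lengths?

Multiplying 50,000 reads by 6 kb gives me 300 Mb, but I need to ask whose DNA that is. The folder records when a molecule was read, and both libraries have passed through the same flowcell without barcodes.

My main concern is carryover. After only four hours, plenty of F. hispaniensis library will remain, much of it tethered to the membrane. A buffer wash removes it incompletely, and the survivors then have 48 hours to be sequenced. They are good molecules that will pass the quality filter, and neither purity checks, Qubit readings nor pore counts will reveal them. My rough expectation is a few percent to a tenth of the reads, possibly more if the second library ligated poorly. At a tenth, I would be crediting Y. rohdei with about 30 Mb too much. The mean length would shift less if both preparations sheared similarly, but any particular long read could belong to either organism.

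I also wonder about pore loss, since Y. rohdei gets a used flowcell and twelve times the run time. That leaves its read count valid, but prevents a direct comparison of the two preparations' yields.

So I would conclude that 300 Mb is an upper limit for Y. rohdei pass sequence, and that 6 kb is the mean of a probable mixture. I would map the reads against both genomes together, then recalculate yield and lengths from those assigned to Y. rohdei. Their GC contents, roughly 32% for Francisella and 47% for Yersinia, offer a quick cross-check. As the libraries aren't made yet, I would also barcode them.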